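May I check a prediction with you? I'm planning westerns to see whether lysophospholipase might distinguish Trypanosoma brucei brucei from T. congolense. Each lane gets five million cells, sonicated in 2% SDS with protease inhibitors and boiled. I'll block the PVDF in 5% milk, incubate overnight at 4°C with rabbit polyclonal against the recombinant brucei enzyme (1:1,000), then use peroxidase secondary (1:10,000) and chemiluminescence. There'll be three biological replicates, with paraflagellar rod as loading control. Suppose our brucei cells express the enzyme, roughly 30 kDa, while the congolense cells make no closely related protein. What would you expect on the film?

A polyclonal raised against a recombinant protein is a mixture of antibodies recognising several parts of that protein. After boiling in SDS, what it mostly sees on the membrane is short stretches of unfolded sequence, so a strong band generally needs the enzyme itself or a relative sharing some of those stretches. Your brucei cells have the very protein the rabbit was immunised against, and five million cells is a normal load, roughly a few tens of micrograms of protein. On your assumption, congolense has no such relative to offer.

Could the serum pick up an unrelated congolense protein and make that lane look positive? Rabbit sera do sometimes give extra bands. To mislead you, though, the protein would have to run very close to 30 kDa and also bind well enough to rival the real target, after milk blocking and at 1:1,000. Nothing here points to that coincidence. The immunogen was recombinant, so the rabbit wasn't also immunised with other trypanosome proteins carried through a purification, and your antibody dilutions are routine. A long exposure might bring up a few faint bands at assorted sizes, but those wouldn't obscure the difference between the species.

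So I'd expect a clear band at about 30 kDa in all three brucei replicates, and no corresponding band in any of the three congolense lanes. Paraflagellar rod should appear in both species at roughly 70 to 75 kDa, as a single band or a close doublet depending on the antibody, well clear of your target. That will show that the congolense lanes were loaded and transferred properly, and the blot should distinguish your two parasites.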